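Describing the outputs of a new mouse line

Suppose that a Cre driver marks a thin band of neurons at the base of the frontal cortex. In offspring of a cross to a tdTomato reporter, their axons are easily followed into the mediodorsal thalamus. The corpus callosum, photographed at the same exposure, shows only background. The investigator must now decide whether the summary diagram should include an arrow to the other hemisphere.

These images cannot settle the matter. Bundled axons pool their fluorescence, whereas solitary ones may stay below detection, so the thalamic signal does not show that a callosal pathway would be visible. Before ruling out the arrow, deliver a strongly expressing Cre-dependent GFP virus to one hemisphere, including large injections at several sites across animals. After three to four weeks, verify that green somata belong to the intended population. Then examine serial sections of both the callosum and the opposite cortex, because terminal branches can be evident even where no crossing fiber is found.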